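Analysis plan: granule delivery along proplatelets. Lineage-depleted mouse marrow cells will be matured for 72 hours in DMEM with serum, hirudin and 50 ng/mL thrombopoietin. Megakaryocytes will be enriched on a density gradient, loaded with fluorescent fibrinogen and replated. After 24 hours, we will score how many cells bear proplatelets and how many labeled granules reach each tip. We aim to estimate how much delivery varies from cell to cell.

Cells will mature in serum but be replated without it after enrichment. In at least some mouse marrow cultures, this makes more cells form proplatelets within 24 hours, even without hirudin, so retaining serum could shrink our sample. Because laboratories report different outcomes, we will first split three independent preparations between serum-free medium and serum plus hirudin, at equal density and thrombopoietin. We will count live and proplatelet-bearing megakaryocytes at 24 hours. If both the number and percentage bearing proplatelets rise with acceptable viability, granule imaging will proceed serum-free. Otherwise, it will use serum plus hirudin.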